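At the last point where two parental DNA sequences align, the genome program FALCON-Phase makes a cut. The overhanging end of the alternative sequence disappears, and the two copies look more alike than they are.

Ocean scientists make a cut of their own with filters whose pores are 0.2 µm wide. Very small microbes slip through, leaving a catch skewed toward larger ones. Software and filter alike shed a particular part of what they were supposed to describe.

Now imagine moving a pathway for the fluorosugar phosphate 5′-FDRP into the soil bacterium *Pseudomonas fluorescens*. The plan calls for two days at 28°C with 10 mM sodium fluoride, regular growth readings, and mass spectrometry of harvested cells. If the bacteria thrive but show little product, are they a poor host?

Harvesting is another cut, and what falls beyond it cannot contribute to the answer. The cells are the catch, and the broth is the overhang or filtrate. Any product released would make this host look worse than it is.

There is specific reason for suspicion. In its relative *P. putida*, fed fluoride, 5′-FDRP turns up mainly in the broth despite a charge that should hinder escape. Normal growth masks membrane damage there, though the exit route is unknown. The new species may differ, so measure broth, wash and cells at 24 and 48 hours before rejecting it. Also compare fluoride-fed cultures with sodium chloride controls using propidium iodide, a dye that should reveal any extra membrane damage.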